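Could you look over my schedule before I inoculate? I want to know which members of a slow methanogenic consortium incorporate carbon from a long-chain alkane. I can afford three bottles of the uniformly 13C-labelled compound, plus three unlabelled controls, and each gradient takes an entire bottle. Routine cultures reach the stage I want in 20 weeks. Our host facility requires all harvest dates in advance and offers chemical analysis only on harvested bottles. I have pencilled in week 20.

Move your labelled harvests later and spread them widely, to weeks 21, 28 and 34. Those are 1.05, 1.4 and 1.7 times your usual duration. Keep the controls closer together, at weeks 18, 20 and 23.

The reason is that methanogenic cultures can take roughly half as long again on a fully labelled alkane, which the familiar isotope effect of a few percent would never predict. At week 20, all three expensive bottles might hold too little labelled DNA. You lose same-day replication, but gain a much better chance of a usable comparison.

Have residual alkane measured in each bottle before DNA extraction, and calculate conversion as one minus the fraction remaining. Compare each labelled bottle with the control nearest in conversion, even if that puts week 28 beside week 20. Look for heavy-fraction enrichment within those pairs, and be wary of exhausted bottles, where cross-feeding blurs the result.

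This risk rests on limited evidence with hexadecane, so keep week 21 in case your consortium runs on time. Use your measured conversions to schedule the next run.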